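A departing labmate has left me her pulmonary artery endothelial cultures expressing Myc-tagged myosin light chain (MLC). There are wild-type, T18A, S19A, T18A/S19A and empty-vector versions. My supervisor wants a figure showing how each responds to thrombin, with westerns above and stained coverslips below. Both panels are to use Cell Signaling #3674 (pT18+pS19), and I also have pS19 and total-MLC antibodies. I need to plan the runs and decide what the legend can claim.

The main thing to prepare for is that my two panels may disagree about S19A. That mutant still takes a phosphate on T18. On a western, #3674 detects it, yet in fixed cells it barely stains it. If I trusted the label, I would call the band di-phosphorylation. If I trusted the images, I might call T18 unphosphorylated. Both readings would be unjustified.

For the stimulated western, then, I'm penciling in wild type and S19A as positive, and T18A and the double mutant as negative. With anti-pS19, the positives should be wild type and T18A. Checking #3674 on parental lysate won't help, because it looks properly di-phospho-specific there.

Here is my order of work.

1. I'll harvest each culture untreated and after roughly three minutes of thrombin, then blot with all three antibodies.
2. I'll use the empty-vector lane to tell native MLC from Myc-MLC. The native band can drop with overexpression, so I won't use it as a standard.
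3. To count phosphates, I'll load those lysates on 10% gels containing 30 μM Phos-tag and 60 μM MnCl2. The pre-transfer soaks are 30 minutes in transfer buffer with 2 mM EDTA, followed by 15 in EDTA-free buffer.
4. I'll probe sister blots with each antibody. Myc-tagged wild type supplies the ladder, with zero phosphates at the bottom and two at the top. I need to see any S19A signal on the middle rung, and no phospho-signal from the double mutant.
5. For the numbers, I'll divide each total-MLC band by the sum of that construct's three forms.
6. I'll validate the staining separately across the whole construct set.

If step 4 holds, the legend will say that #3674 detects T18-mono-phosphorylated S19A on immunoblots. I still have to see it in these cells, since the pattern is only established for this antibody in porcine aortic endothelium. The band needn't match wild type in strength, and might be missing if T18 is a poor target here.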